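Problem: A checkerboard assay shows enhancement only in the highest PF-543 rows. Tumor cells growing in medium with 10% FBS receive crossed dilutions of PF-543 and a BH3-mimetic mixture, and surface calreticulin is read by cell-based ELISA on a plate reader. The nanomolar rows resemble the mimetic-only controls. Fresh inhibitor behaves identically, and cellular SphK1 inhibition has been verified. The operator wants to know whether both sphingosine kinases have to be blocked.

Likely cause: Sphingosine-1-phosphate (S1P) from serum may replace what inhibited SphK1 no longer makes, so this pattern cannot establish a need to block SphK2.

Remedy: Rinse the cells and rerun the grid in 5% delipidated FBS, alongside ordinary FBS. In a submaximal mimetic column, divide the 100 nM PF-543 reading by that medium's mimetic-only reading. Enhancement in delipidated serum suggests SphK1 inhibition suffices there. Evidence for this cause is slim, so test whether albumin-bound S1P, matched to the ordinary medium's concentration, reverses it.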